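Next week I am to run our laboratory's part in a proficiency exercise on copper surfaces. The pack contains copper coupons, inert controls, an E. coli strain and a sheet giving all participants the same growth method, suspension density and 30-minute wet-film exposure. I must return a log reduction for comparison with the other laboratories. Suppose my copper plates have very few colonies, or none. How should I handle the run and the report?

The density is prescribed for everyone, and that settles it. The organisers want to compare laboratories under one protocol.

In my own research, scarce survivors would send me to a heavier inoculum grown the same way. E. coli in a wet film on copper metal shows no detectable loss of 30-minute log reduction from around 10^5 through 10^9 cfu/mL, whereas pre-culture and contact time do shift it. Even then I'd check the two densities alongside each other, because that finding varies between labs.

Here, adding cells would make my entry a different test, and any disagreement with the other participants would be hard to interpret. So I'll grow, dilute and expose the cells as instructed, then calculate R = log10(control count / copper count). For sparse plates I'll follow the scheme's counting rules. If nothing grows, I'll give the detection limit and express R as a lower bound in the format they request.

I'm using the prescribed density and submitting what it gives.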